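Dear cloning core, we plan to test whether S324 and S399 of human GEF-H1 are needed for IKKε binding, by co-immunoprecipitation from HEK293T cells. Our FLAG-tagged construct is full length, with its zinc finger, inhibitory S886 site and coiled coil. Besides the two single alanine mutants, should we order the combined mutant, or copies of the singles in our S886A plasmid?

Thank you for the request. You will be attributing any lost binding to the residue you changed, although the whole protein, with all its controls, is exposed to that change. Functions within a protein depend on one another, so an edit aimed at one can take out another, and the target gets all the blame. One active-site mutant of the enzyme RNase L fails to restrain cell migration, possibly because its shape or partnerships suffer too, while a differently inactivated version works normally.

Your second casualty would be regulation. S399A strongly increases phosphorylation at distant S886 and abolishes detectable IKKε binding, and S324A has milder effects on both. Adding S886A recovers binding, so the singles alone would make dispensable serines look important. Combining them would leave that ambiguity in place.

Please take the second option. You need six constructs: wild type, S886A, and each candidate on both backgrounds. Run them together and blot the precipitates for FLAG, IKKε and phospho-S886, with S886A as the antibody's negative control. Divide both IKKε and phospho-S886 by precipitated FLAG, then compare singles with wild type and doubles with S886A before calling either serine necessary.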